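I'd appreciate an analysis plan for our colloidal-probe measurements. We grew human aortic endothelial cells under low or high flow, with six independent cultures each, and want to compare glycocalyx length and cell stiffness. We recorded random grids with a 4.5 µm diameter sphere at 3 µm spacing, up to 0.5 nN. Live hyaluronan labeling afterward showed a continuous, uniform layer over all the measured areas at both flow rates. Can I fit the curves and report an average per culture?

Yes, you can. Averaging misleads when the probe lands on a mixture of coated and bare sites, as happens on excised vessels. Bare sites then contribute artificial short lengths and high moduli, and the curves need classifying first. Your labeling shows a uniform layer throughout the measured areas in both groups, so the ordinary analysis applies.

1. Subtract each curve's baseline and convert deflection d to force F with your calibrated spring constant. Remove technical failures, such as curves disturbed by debris.

2. Near maximum load, where the brush is largely compressed, fit the Hertz relation F = (16/9)E√R δ^(3/2). Here δ is cell indentation, and your probe radius R is 2.25 µm. This gives the cell modulus E and contact position Z₀.

3. Use that modulus to calculate δ at each force. The gap between probe and cell body is then h = Z₀ − Z + d + δ, with piezo position Z increasing toward the sample.

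4. Fit F = 50k_BT R N^(3/2) L exp(−2πh/L), where k_B is Boltzmann's constant and T is absolute temperature, to obtain length L and grafting density N. Use only 0.2 < h/L < 0.9. Since that window depends on L, update it and refit until it settles.

5. Inspect the residuals for a selection of curves from every culture. Within the fitting window, log force should fall approximately linearly with h.

6. Average log L and log E over all valid curves in each culture, and convert back to geometric means for reporting.

7. Compare the flow conditions using the six culture values on each side, for example with Welch's t-test on the logarithms. Give the ratios with confidence intervals. Individual curves from one culture are not independent replicates.

You can read a difference in L as a change in the length of the coat, and a difference in E as a change in the cell beneath it.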